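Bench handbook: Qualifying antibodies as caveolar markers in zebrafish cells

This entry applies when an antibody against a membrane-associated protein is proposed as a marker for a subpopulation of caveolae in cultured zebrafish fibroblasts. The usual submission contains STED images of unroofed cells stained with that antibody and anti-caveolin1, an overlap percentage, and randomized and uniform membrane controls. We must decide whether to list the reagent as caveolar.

1. Co-stain clathrin in a third channel. Its coats often flank caveolae, creating overlap that neither submitted control excludes.
2. Score caveolae one by one for signal within about 75 nm of their centers. Totals mislead because coat proteins and genuine subset markers can both approach 20%.
3. Separate caveolae at 100–150 nm from clathrin edges to expose borrowed signal. Test other distances, since this split is unvalidated.
4. Approve antibodies whose staining persists away from clathrin and exceeds chance and the clathrin-associated reference, dynamin2. Overlap solely beside coats remains inconclusive.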